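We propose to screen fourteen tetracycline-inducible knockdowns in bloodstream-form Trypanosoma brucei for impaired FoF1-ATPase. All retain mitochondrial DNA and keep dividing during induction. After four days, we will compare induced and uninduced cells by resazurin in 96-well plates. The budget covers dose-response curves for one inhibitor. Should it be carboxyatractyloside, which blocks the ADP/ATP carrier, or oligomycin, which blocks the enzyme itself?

Reviewer's comment: The screen infers the state of one component from the survival of a whole cell. When an outcome needs only a little of an activity, much can be lost unseen, and detection depends on how the system is strained. Yeast with faulty protein delivery to peroxisomes, for instance, can look normal until the plentiful delivery protein is made scarce.

These trypanosomes can grow after losing over 90% of an ATPase subunit, so a poorly chosen challenge will clear genes that matter. Which challenge works cannot be deduced from spare capacity alone. Oligomycin, although direct, shifts the EC50 only about twofold in strong subunit knockdowns, and milder defects could vanish into scatter.

Choose carboxyatractyloside. It can give shifts of tenfold or more, probably because depleted cells cannot tolerate a restricted ATP supply. The evidence is thin, so pilot it on an OSCP subunit knockdown, and budget for millimolar concentrations. Run ten threefold-spaced doses, with induced and uninduced cells on one plate. Divide the uninduced EC50 by the induced, set the threshold from parental variation, and confirm hits on blue native immunoblots.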